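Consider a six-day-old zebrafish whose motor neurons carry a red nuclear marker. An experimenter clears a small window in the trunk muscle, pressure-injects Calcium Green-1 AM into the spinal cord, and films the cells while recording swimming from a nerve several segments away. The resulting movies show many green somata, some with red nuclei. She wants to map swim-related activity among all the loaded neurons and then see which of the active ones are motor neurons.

A cell appears in such a movie only if dye reaches it, so begin with the delivery route. When AM dye is bathed onto muscle, entry is thought to occur along motor axons. Labeling then depends on unbroken axons, and selectivity on a covered cord. That is why such preparations should lose only their skin and soak for an hour.

Here dye was placed beside the somata, bypassing the peripheral axons. Interneurons are wanted, and the red marker supplies identity. The muscle window thus undermines neither loading nor classification, and the standard calculation follows.

Write the measured intensity as M = B + kq, where B is background, k combines dye amount and optical efficiency, and q is the calcium-dependent brightness per unit of dye. Subtracting background gives F = kq. Averaging about ten resting frames gives F0 = kq0. Provided k stays steady,

ΔF/F = (F − F0)/F0 = (q − q0)/q0.

The loading factor cancels. She should score cells whose responses during swims exceed the noise between swims, map them, and sort them by nuclear color.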